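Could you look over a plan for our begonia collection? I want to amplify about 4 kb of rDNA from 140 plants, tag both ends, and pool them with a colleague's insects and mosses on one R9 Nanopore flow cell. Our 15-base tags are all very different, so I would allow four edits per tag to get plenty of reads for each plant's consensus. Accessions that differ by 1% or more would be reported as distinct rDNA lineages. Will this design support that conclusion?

Most people would start as you have, by assigning as many reads as possible and trusting the consensus to outvote strays. That will not support a 1% cutoff. With R9 reads, four edits mixes samples even when the tags are at least ten apart. For Peperomia in a broad pool, it raises mean consensus error from about 0.2% at two edits to about 2%, probably because foreign reads corrupt the consensus. If your begonias suffer anything similar, identical plants could look like separate lineages.

I would proceed this way.

1. Confirm that your tags are at least ten edits apart. Require both on every read, and allow two edits per tag. This is the change that matters most, although it leaves only about a third as many reads.
2. Filter for quality above 13 and length above 3 kb. Plan for at least 100 surviving reads per plant, and call no lineage from fewer than 30.
3. Leave some tag pairs unused, and obtain independent reference sequences for a few begonias.
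4. Demultiplex one run at two, three and four edits, since the penalty may differ with your pool and software. Measure the share of reads assigned to unused pairs or wrong taxa, and compare consensuses with the references at equal depth. Stay below any setting where either measure jumps. If three edits passes, it offers roughly 70% more reads than two.
5. If wrong taxa remain common at two edits, look for co-amplified mites or fungi.
6. Repeatedly subsample the well-covered reference plants at several depths. Accuracy may level off near 50 reads or need several hundred or more, so raise your target if error is still falling.

Judge lineage differences against the error that remains in your reference plants. Build the comparison on the two-edit assignments, and sequence more from any accession that falls short.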